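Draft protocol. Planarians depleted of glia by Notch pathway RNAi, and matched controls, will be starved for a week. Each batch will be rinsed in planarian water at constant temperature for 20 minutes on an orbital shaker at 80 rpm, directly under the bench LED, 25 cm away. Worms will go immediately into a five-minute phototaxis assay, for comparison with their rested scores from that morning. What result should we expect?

Comments. A simple performance test can miss a part needed mainly under pressure. Cells lacking much of the export protein SEC23A, for instance, slow appreciably only when carrying abundant cargo. Similarly, rested worms can navigate almost normally without glia.

That masking requires an unchallenged animal, and your rinse already provides sustained shaking and light. Expect knockdowns to be near normal in the morning but delayed or unsuccessful after rinsing, with controls unaffected. Proceed as drafted.

1. Record the morning scores.
2. Rinse for the stated 20 minutes and transfer immediately.
3. Score all worms for five minutes, and compare the two groups' changes.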